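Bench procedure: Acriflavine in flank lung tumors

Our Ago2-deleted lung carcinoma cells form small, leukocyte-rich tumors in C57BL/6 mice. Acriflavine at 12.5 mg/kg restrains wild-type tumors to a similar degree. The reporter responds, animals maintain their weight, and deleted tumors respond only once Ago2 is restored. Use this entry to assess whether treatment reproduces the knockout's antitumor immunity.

1. Measure CD45+ cells per milligram after five treatment days. Expect roughly half the control density, although deletion roughly triples it. Acriflavine reaches host immune cells, which the existing checks never examine.
2. Divide mean intervention volume by mean control volume in both intact and Rag2-deficient animals, because equal growth can hide different mechanisms. Without T and B cells, expect deletion's ratio to approach 1 while acriflavine's stays near one half.
3. If either readout disagrees, rest immune claims on genetics.
4. Confirm these expectations locally, since support is thin and other groups' findings vary.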